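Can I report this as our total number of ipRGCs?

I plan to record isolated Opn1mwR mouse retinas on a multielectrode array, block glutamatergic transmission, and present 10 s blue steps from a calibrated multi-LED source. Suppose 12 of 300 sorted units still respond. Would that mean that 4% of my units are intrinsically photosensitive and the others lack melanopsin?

It would mean that 4% pass that particular test. In this preparation, blockade with 10 s steps can overlook around two thirds of putative ipRGCs. A drug-free spectral test can pick those up, although it can miss most of the blockade responders, so you want both. Even a unit failing both may have a melanopsin current too small to change its firing.

1. Make two spectra that excite cones equally, one high and one low for melanopsin. Both should be bright enough that you expect transient rod saturation.
2. Before any drugs, interleave ten 10 s steps of each from darkness, 80 s apart. A unit passes if the high spectrum gives more sustained or prolonged firing (t-test, p < 0.0025) without an equivalent increase at onset.
3. Add 80 µM DNQX and 130 µM DL-AP4. Present ten 10 s steps at 460 nm, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s.
4. Slide a 10 s window from onset to 15 s after offset. A unit passes if its peak firing exceeds the 10 s pre-step baseline (t-test, p < 0.0025).
5. Call anything passing either test a putative ipRGC, and list the groups separately. Demanding both would leave almost nothing.

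You pay about half an hour and some extra false positives. The evidence is thin, but roughly a third of each test's positives could be false. Melanopsin knockouts let you estimate that share and reveal rod and cone artefacts.

Results vary from lab to lab, so try this on a few of your retinas first. Include 60 s steps under blockade, and shuffle the high and low labels to see how many units pass by luck. If spectral-only units are no more common than that, drop the spectral test. If the long steps recover most of them, lengthen your blockade steps. Otherwise, base your percentage on both tests.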